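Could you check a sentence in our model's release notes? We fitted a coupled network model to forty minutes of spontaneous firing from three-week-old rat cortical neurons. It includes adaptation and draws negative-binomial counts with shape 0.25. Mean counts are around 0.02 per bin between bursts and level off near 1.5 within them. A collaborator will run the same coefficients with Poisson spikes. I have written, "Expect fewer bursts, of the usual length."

The mean of 1.5 inside bursts is six times your shape parameter. Since variance exceeds Poisson by the factor 1 + λ/r, for mean λ and shape r, your collaborator will cut it sevenfold during bursts while barely changing the quiet periods. Empty bins at the plateau will drop from roughly 60% to 20%.

Those gaps are probably helping your bursts stop. Saturation blunts big counts, but a string of zeros can shut down recurrent excitation, even before adaptation would.

I would do three things.

1. Rewrite the note as, "With these coefficients, Poisson sampling is expected to give frequent, prolonged bursts." Scarce bursts are what you would anticipate after re-estimating the coefficients under a Poisson likelihood.
2. Offer the exact fix, which is to multiply λ by a fresh Gamma(shape 0.25, scale 4) value for every electrode and bin before the Poisson draw.
3. Simulate with and without that multiplier, feeding back only simulated spikes, and report the durations and rates you obtain. The evidence is too thin to predict how much either will change.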